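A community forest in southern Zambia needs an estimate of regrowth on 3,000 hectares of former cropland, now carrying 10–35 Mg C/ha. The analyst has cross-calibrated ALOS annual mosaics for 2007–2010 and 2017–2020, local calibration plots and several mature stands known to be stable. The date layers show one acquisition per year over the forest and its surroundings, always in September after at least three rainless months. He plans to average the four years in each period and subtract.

Start with how a mosaic pixel gets its value. In linear power, write

G(p,t) = g(B(p,t)) × a(path,t) + e(p,t).

Here g is the response to biomass B, a represents conditions and processing for that pass, and e is random noise, including speckle.

Trouble arises when a map crosses paths acquired under different conditions. The factor a then jumps at the joins, and subtraction produces bands of false change. Moisture regression may leave these bands, probably partly because of provider adjustments. In that case, one compares every early–late pair and downweights years involved in locally outlying path combinations.

This forest has one acquisition per year, always on thoroughly dry ground. No join crosses it, and no wet pass needs isolating. With a approximately constant, the years are comparable measurements with similar noise. Equal weights minimise the variance of their mean, so his plain average is appropriate.

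1. Convert the HV data to linear power, mask invalid pixels and aggregate to one hectare to reduce speckle.

2. Calculate each period's mean as (G₁ + G₂ + G₃ + G₄)/4. If errors are independent, this halves the random error of a single year.

3. Fit biomass against backscatter using the plots, and convert both means. These stocks lie below saturation, which begins around 50–75 Mg C/ha.

4. Calculate the rate as (late biomass − early biomass)/T, where T is the gap between mean acquisition dates, about ten years.

5. Estimate each period's standard error, in biomass units, from year-to-year scatter in the stable stands. The rate's random error is √(SE_early² + SE_late²)/T. Propagate calibration error as well, remembering that shared errors do not shrink when pixels are averaged.

6. Multiply each rate by pixel area and sum over the former cropland.

Finally, confirm that the stable stands show change near zero, since averaging cannot remove an offset common to a whole period.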